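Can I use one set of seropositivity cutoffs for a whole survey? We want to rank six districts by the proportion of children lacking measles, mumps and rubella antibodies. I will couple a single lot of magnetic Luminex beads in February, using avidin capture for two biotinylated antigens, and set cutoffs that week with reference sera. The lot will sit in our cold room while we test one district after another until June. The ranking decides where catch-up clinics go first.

You can, provided June's beads respond like February's, and the cold room puts that at risk. Less stable antigens, biotinylated ones above all, may read higher or lower after weeks there. Borderline children would cross your cutoffs, and because districts are tested in order, bead age would look like geography. A plate-wide adjustment cannot undo shifts in opposite directions.

Put the lot at −80°C as soon as it is blocked, divided by region into light-protected tubes that each serve one run. Even avidin-captured antigens generally survive a single thaw without glycerol. Use PBS (pH 7.4) containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, allow 60,000 beads per region per 96-well plate, and make spares.

Leave one set refrigerated, and next day titrate positive serum in triplicate on that set and a thawed one. The coefficient of variation between them should generally be under 10%. Any antigen that fails needs small fresh couplings.

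Then set cutoffs and test every district with newly thawed tubes. Six months frozen is only a working limit, so plot a freshly thawed control from every plate, antigen by antigen.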